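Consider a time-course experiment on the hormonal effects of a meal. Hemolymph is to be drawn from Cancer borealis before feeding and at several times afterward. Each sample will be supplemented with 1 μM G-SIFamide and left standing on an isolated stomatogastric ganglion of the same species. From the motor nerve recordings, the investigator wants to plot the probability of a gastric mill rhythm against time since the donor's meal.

Most people would first run the whole series on each ganglion, rinsing between samples. However, the first incubation largely removes the peptide's ability to elicit the rhythm again. In unfed hemolymph, a later challenge succeeds about one tenth as often. Testing samples chronologically could thus make feeding seem inhibitory, while shuffling them would still leave most measurements suppressed.

The preparation gives little warning. Its pyloric rhythm continues to accelerate with peptide, and its dorsal gastric neuron usually continues to burst. Neither shows that the full response is available.

The curve must instead be built across animals. Assign each ganglion at random to one sampling time. After resting it, apply that hemolymph alone for 15 minutes, then with freshly added peptide for 15 minutes, keeping handling uniform. Record a positive when inferior cardiac bursts last at least a second, accompanied by pyloric interruptions and coordinated lateral gastric, anterior median and dorsal gastric activity.

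Each plotted point is the fraction of its own group that responds. If animals are scarce, choose fewer sampling times and keep to one strong exposure apiece.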